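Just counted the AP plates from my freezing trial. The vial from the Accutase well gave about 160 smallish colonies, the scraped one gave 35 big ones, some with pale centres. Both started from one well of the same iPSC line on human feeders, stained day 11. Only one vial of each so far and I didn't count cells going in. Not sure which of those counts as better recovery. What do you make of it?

The Accutase vial looks better, with over four times as many colonies per harvested well, assuming they're evenly AP positive. One pair of vials can't settle it, but on human mesenchymal feeders without added bFGF, single cells can outyield clumps even without ROCK inhibitor. You can't yet say that more cells survived, though. Accutase produces many single cells and tiny clusters, whereas each scraped piece may contain hundreds of cells and still make only one colony.

That head start also explains the size difference. The pale centres probably reflect crowding and early differentiation by day 11, or poor stain penetration, rather than freezing damage. Changed morphology under the microscope would favour differentiation. Measuring total AP-positive area on these plates would give you a useful second comparison.

For the repeat, I'd do the following:

- Freeze three vials per method from matched wells, dissociating a sample of the scraped suspension to count its cells.
- Thaw equal fractions of each vial onto the same feeders, with 10 µM Y-27632 in both for 24 hours.
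- If your feeders are mesenchymal, include wells without bFGF throughout, since it can suppress recovery on them.
- Plate an unfrozen portion of each to separate harvesting losses from freezing losses.
- Stain around day 11 again, including a feeder-only well because some human feeders express AP.
- Count TRA-1-60 or OCT4-positive cells in a parallel well, as AP alone isn't very specific.

Choose on undifferentiated colonies per harvested well (mean count divided by the fraction seeded), with the cell counts as a cross-check. If Accutase matches or beats scraping, I'd adopt it for its more consistent vials, checking the karyotype after recovery, since single-cell handling can select abnormal cells.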